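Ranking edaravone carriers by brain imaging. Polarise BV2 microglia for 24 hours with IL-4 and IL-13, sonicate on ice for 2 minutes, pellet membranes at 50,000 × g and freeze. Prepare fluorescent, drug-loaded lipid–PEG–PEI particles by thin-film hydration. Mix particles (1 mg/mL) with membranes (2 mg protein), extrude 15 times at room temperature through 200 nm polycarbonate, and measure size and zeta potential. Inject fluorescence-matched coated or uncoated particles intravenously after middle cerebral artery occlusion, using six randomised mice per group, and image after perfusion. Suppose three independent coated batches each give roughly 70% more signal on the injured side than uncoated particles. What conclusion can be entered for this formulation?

Coating with membranes from IL-4/IL-13-treated BV2 cells increases accumulation of the carrier's fluorescent label in the injured hemisphere to about 1.7 times that of uncoated particles. The coated formulation ranks higher on brain imaging and is the one to take forward.

The injected fluorescence was matched, so a brighter starting dose does not explain the difference. Blood left in the vessels could favour a longer-circulating particle, but perfusion removes most of that pool before imaging. Stroke also makes the blood–brain barrier leaky and produces lesions of variable size. However, both groups underwent the same occlusion and were randomised, and chance differences in injury are unlikely to favour the coating by a similar margin three times. Agreement across independent batches also shows that the advantage survives repeated preparation.

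The gain belongs to the coating as a whole, whether it works through longer circulation, adhesion to inflamed vessels or better tissue entry. Enter the result as approximately 70% greater injured-side carrier signal after perfusion, with six mice per group and three independent coated batches.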